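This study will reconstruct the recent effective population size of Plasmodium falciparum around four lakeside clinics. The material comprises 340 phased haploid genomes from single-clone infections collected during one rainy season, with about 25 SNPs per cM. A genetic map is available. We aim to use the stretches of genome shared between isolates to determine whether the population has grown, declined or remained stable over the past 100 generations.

Immediate relatives share segments younger than 1.5 generations, and these can depress IBDNe estimates around 20 generations ago even when calling is accurate. Excluding them in simulation greatly reduces the dip. Because the explanation is partial and findings differ among laboratories, we will test it locally.

1. We will call segments with hmmIBD at a 2 cM minimum. A longer minimum would preserve relatives' segments while making older estimates less precise or too low.
2. We will simulate a smooth history matching our sample size, recombination rate and SNP density, retaining genealogies.
3. We will delete true segments younger than 1.5 generations, along with calls overlapping them in the same pair. Fitting true and called sets before and after deletion will separate relatedness from calling error.
4. Field segments have unknown ages, so we will calculate pairwise shared length divided by map length and drop one member of pairs exceeding 0.9, 0.5, 0.35 and 0.25 in separate runs. We will calibrate this unvalidated substitute in simulation, watching for inflated recent estimates.
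5. We will report the overall trend, treating any such dip as a possible artifact unless independent evidence supports a bottleneck.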